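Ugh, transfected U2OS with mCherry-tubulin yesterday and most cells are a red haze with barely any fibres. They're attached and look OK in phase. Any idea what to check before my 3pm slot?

The likeliest cause is overexpression. A day after transfection, the bright cells often have so much unincorporated mCherry-tubulin that it drowns out the fibres. Skip those, find cells you can barely see by eye, and focus on their thin edges just above the coverslip with a longer exposure. If fibres appear there, you can use those cells at 3pm.

If the dim cells are hazy too, check these in order.

- Make sure they're warm. Cold medium or time on the bench can depolymerise microtubules while the cells still look fine in phase. Give them 30 minutes at 37°C, preheat the stage, and use HEPES-buffered medium if there's no CO2.
- Check how you're looking. A tissue culture microscope through plastic often shows only haze even in good cells. You need a number 1.5 glass bottom and a 60x or 100x oil lens, ideally on a confocal.
- Confirm that the plasmid is the right one and has given someone fibres before. Tagged tubulin should leave the nucleus darker, so an equally red nucleus in a confocal section suggests free mCherry.

If you have a spare well and about three hours, fix it in methanol at minus 20°C for five minutes and stain for tubulin with a green secondary. A normal network means the problem is the reporter or its level, while missing fibres in untransfected neighbours too points to handling.

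To rescue today's slot, borrow some SiR-tubulin if you have a far-red channel. Try 0.5 to 1 µM for an hour, with 10 µM verapamil to limit efflux. That dose stabilises microtubules, so use it for seeing the network rather than measuring dynamics.

Keep a dish for tomorrow as well, since contrast is often better at 48 hours. Next time, use a quarter as much reporter plasmid and make up the difference with empty vector.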